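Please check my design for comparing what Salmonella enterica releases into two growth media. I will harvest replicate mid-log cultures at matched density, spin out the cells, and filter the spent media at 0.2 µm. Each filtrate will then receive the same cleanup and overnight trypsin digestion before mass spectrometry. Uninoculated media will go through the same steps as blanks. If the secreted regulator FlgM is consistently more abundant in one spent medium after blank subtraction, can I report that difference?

Background subtraction depends on the background being recovered equally in the samples being compared. That assumption becomes unsafe when live Salmonella enterica are briefly treated with trypsin to identify surface proteins. Secreted proteins such as FlgM then appear in the treated sample but go undetected in the no-trypsin control, even after it is digested, so the difference does not establish surface location.

In your design, the cells are gone before any trypsin is added. The enzyme has no cells to act on, and every filtrate goes through the same handling and digestion. You never compare material cut early with material carried through the preparation intact. Whatever explains the live-cell pattern, the unequal treatment that produces it is absent here.

Your blanks have the simple job of showing what the media and reagents contribute. Subtract each from its matching samples, normalise as you ordinarily would, and compare FlgM across the replicates. If the difference is consistent, report that more FlgM is present in that spent medium.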